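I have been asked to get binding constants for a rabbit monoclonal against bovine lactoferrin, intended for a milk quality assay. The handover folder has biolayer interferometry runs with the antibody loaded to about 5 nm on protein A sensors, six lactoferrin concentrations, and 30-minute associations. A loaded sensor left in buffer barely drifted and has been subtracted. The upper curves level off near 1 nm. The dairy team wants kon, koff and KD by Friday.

Before fitting, I need to know why those curves level off. Some antibodies leave protein A faster once they hold antigen. My buffer sensor never met lactoferrin, so neither subtracting it nor dividing by its remaining fraction would correct that loss. Losing just a tenth of this load would cancel about half my binding signal. The flat stretch could be lactoferrin arriving while complexes depart, giving low, early plateaus and probably inflated observed rates.

First, I will load sensors equally and dip them into the highest lactoferrin concentration, an unrelated protein, and buffer. I will also test lactoferrin against an unrelated antibody.

Second, I will record far past the plateau, for up to two hours. This matters most, because stopping on the flat part hides any fall.

Third, I will read the raw traces. Falling faster than the reference, only with the matching pair, indicates induced release. Crossing below the reference is strong evidence, though staying above it does not clear the antibody.

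Fourth, if I find release, I will measure with the antibody covalently coupled to amine-reactive sensors. Shorter, more dilute associations would reduce the artifact but might miss equilibrium. Even without a fall, I want matching covalent shapes and constants before trusting runs this long. If they match, ordinary subtraction stands.

Should I have to model affected runs, the subtracted signal is approximately S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)], with α = 1 − exp(−(kon·C + koff)t). Here C is antigen concentration, Rm the loss-free amplitude, L the loading signal, kloss the complex's release rate, and D the reference's decline. I would fix koff from covalent data and use the fit only for comparisons, since it depends on starting values.

Evidence on how often this happens is thin, so only testing this pair will tell me.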